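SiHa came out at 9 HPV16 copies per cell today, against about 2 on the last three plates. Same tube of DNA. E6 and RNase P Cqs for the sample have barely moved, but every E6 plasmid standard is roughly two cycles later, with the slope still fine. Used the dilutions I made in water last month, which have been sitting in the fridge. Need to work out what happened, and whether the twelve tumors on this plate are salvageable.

My best bet is that the standards have lost plasmid, since dilute DNA in water sticks to tubes and degrades. Two cycles means about fourfold less template, which inflates every E6 result fourfold. Dividing 9 by four puts SiHa back near 2, and its steady Cqs argue against a reagent or threshold problem.

The good slope doesn't clear the standards, because it only shows that they fell by a similar proportion. Storage losses usually hit the lowest standards hardest, though, so if this series never gave the old Cqs, I should suspect an error in the first dilution. Fresh standards fix either problem.

The twelve tumors should be salvageable, provided their replicates, RNase P values and no-template controls look normal. For provisional numbers, I can calibrate to SiHa on the same plate: copies per cell = 2 × 2^(SiHa ΔCq − tumor ΔCq), where ΔCq is E6 minus RNase P. That assumes both assays are near 100% efficient, and should give today's values divided by about 4.5.

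For the next plate, I'll do the following:

- I'll measure the plasmid stock by Qubit and make a fresh tenfold series in low-bind tubes, using low-EDTA TE with 10 to 50 ng/µL carrier tRNA.
- I'll run the old and fresh series side by side in triplicate, with SiHa and three tumors spanning the range.
- If the fresh curve returns to its usual position and those tumors match their corrected values, I'll keep all twelve and record the correction. Otherwise, I'll rerun them all.

If the fresh curve is also late, the stock becomes the suspect, and I'll linearize and quantify a new aliquot, or use ddPCR if tumor DNA is short.

From now on, I'll freeze concentrated single-use aliquots, dilute on the day, and track the intercept as well as the slope, investigating any shift over about half a cycle.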